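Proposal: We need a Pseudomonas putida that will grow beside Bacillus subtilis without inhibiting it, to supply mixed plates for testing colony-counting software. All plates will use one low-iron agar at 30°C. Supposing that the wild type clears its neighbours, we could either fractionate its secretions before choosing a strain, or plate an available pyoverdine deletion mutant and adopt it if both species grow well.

Review: I paused over the reliance on a single mutant, since functions with parts in common are often lost together. In mammary cells, mutating the regulator YAP to detach one partner also weakens its association with a second, so the first can be falsely judged necessary.

Your deletion may well do something comparable, because losing pyoverdine synthesis can also eliminate a distinct antimicrobial activity. Anyone naming the inhibitor would need to test purified compound and try to uncouple its production from inhibition. But the error arises only when a lost zone is assigned to a molecule, and you simply need two species on one plate. The mutant serves equally well whether it lacks one inhibitor or three.

Take the second option. Plate it with Bacillus on your working agar at 30°C, with the wild type for comparison. If both species form countable colonies without clearing, adopt the mutant and describe it as non-inhibitory under those conditions.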